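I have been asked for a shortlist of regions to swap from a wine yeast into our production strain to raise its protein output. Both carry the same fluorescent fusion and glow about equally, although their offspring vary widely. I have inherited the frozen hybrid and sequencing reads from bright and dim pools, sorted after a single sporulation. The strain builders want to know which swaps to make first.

My shortlist can only include what the map reveals, and these reads report the net effects of long blocks. A valuable wine allele beside a harmful one could leave no peak, yet that is precisely the allele we would gain from transferring alone. Similar parents could conceal many such pairs, and sorting harder would do little to separate them.

So I need more crossovers before I rank anything. I will sporulate the hybrid and put the spores through two cycles of random mating and sporulation, keeping numbers high. I won't select along the way, since good alleles could be lost with their neighbors. Then I will sort the top and bottom 5% by size-corrected fluorescence and sequence them alongside controls taken before and after a mock sort. Extra sorts get whatever time remains.

I will nominate reproducible peaks where the wine allele is enriched among bright cells. There should be more of them, with tighter boundaries. Not every lab sees that gain, so I will check against the inherited reads and have the leading swaps tested individually.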